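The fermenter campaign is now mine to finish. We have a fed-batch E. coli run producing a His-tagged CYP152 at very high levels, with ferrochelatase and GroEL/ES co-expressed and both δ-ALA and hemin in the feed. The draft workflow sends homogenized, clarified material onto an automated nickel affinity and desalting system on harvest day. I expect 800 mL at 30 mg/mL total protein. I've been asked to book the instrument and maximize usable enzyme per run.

What counts is enzyme with heme in it, and a big elution peak at 280 nm won't establish that. Using a fermenter doesn't guarantee that loading keeps up with expression. Even with this feed, something like half the product could be apoprotein, much of it still able to bind hemin once the cells are open.

So I'll book the instrument for the day after harvest. Following polyethylenimine clarification, I'll measure protein and dose hemin at 2% of the total protein mass. My projected 24,000 mg would call for 480 mg. The vessel then sits for 16 hours, and I'll choose slow stirring, cold and darkness. In the morning I must centrifuge again so that precipitate stays out of the lines. The two programmed columns should remove leftover hemin.

I'll budget for around 1.5-fold more holoenzyme, with about a quarter of the sites remaining empty. That is uncertain at this scale, so I'll also process a little untreated lysate. For each, I want moles of heme per mole of enzyme, the fatty acid spectral shift and total activity.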